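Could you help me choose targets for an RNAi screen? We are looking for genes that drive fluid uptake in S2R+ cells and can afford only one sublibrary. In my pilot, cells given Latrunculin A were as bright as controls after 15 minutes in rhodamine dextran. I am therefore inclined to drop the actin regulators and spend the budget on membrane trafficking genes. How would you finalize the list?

Keep the actin regulators for now. These cells release roughly two-fifths of loaded dextran in five minutes, and latrunculin inhibits that release along with entry. Your pilot could therefore conceal an entry defect of more than half.

First, redo it with a 1-minute pulse at 1–2 mg/mL. Next, load untreated cells for two hours, wash, and follow dextran loss in drug or vehicle, especially during the first five minutes. If entry and release both fall, include the actin genes. Screen with the brief pulse too, or you may miss knockdowns that slow both.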